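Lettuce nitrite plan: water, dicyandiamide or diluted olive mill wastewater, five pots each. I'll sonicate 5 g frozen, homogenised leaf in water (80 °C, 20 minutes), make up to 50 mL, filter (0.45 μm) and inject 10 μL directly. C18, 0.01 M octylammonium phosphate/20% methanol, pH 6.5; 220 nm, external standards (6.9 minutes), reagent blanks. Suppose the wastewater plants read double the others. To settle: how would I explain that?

Before reaching for nitrogen metabolism, consider what else your preparation delivers to the detector. Hot water extracts phenolic acids, ascorbate and other organic acids, and a 0.45 μm filter removes essentially none of them. Octylammonium retains these anions as well as nitrite, and many absorb at 220 nm. Fresh lettuce typically has roughly a milligram of nitrite per kilogram or less, giving around 0.1 mg/L after your tenfold dilution. Organic absorbers and nitrate can be hundreds to thousands of times more abundant, so a minor overlapping peak or tail could supply the whole signal. Phenolic-rich wastewater can also stress plants and change their composition, so this interference needn't be equal across treatments. Neither clean standards nor reagent blanks would reveal it.

Handling could also create real nitrite. Homogenising and thawing expose abundant nitrate to plant and microbial reductases, and converting just 0.1% could rival the original nitrite. Going straight from frozen into water already at 80 °C should keep this small, but slow thawing would not. Nitrite leaching from filters is less worrying, since it should affect all groups alike and appear in filtered blanks.

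As it stands, you would have twice the absorbance at 6.9 minutes, and whether that means twice the nitrite needs a test. I would suspect co-extracted leaf material first. Treat a portion of each extract with sulfamic acid under acidic conditions to destroy nitrite, restore the pH and reinject, alongside a nitrite-spiked portion to confirm destruction. Any surviving peak is something else. Cross-check with a Griess assay after cleanup, using sample blanks and spike recovery, and measure nitrate too. Only if the doubling survives would I propose that the wastewater makes nitrate reduction outpace nitrite reduction in the leaf.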